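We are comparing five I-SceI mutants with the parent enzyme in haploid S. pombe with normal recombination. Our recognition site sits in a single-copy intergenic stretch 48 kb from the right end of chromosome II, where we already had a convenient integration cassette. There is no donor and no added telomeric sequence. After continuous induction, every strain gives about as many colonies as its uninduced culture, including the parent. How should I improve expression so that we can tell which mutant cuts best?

Leave expression alone until you have measured cutting. With a dispensable tip beyond the site, degradation can run about 20 kb inward to a repeat, and recombination with another chromosome end can rescue almost every cell. Single-copy DNA at the cut does not prevent this, and longer induction cannot recut a deleted site.

First, induce the parent and a catalytically dead enzyme. Sample over the first few hours for qPCR across the site, normalized to an uncut locus. If the parent removes most intact sites while plating stays normal, colony counts cannot rank your mutants. Map several survivors by PCR over tens of kilobases inward and sequence their junctions, since the rescue has been characterized at very few sites.

Next, move the target to lys1 or another internal position with essential genes on both sides and no nearby flanking direct repeats. Verify that the parent kills there. Calculate induced over uninduced colony-forming units, and divide by the same ratio for a no-site strain. The lowest value marks the most active enzyme. Weaken induction if several mutants kill equally well.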